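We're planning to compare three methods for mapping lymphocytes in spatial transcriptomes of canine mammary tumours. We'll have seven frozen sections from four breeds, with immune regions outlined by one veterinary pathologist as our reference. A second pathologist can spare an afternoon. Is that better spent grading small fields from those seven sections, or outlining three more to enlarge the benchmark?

Best answer: Consider what it means for a location to be blank in a reference made by picking out examples. It may be empty, or it may have been passed over. Scoring both as empty penalises whichever method finds the overlooked cases, and collecting more data in the same way preserves that bias.

Three more outlined sections could therefore just make you more confident that your most perceptive method is your worst. In human breast cancer, outlines can leave out dense infiltrates in their entirety. I'd suspect the same in dogs without claiming to know, so spend the afternoon on small fields, chosen to find out.

Gather unoutlined spots that any method puts above the slide's upper quartile plus 1.5 interquartile ranges. Match their number with random other spots, and include some outlined positives. Present spot-sized crops in random order, with groups and predictions hidden, for grading from 1 to 3. Compare candidates with random spots by a one-sided rank-sum test. Missed infiltrates should grade higher than random and much like the positives, while false detections should look like the random spots. Before ranking, correct only the spots actually reviewed, and see whether the methods change places.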